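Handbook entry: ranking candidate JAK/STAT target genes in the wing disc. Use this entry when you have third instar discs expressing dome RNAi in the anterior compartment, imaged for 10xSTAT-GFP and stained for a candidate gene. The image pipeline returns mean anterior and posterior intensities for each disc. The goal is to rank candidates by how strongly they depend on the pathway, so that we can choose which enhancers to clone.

1. Divide each compartment's signal by that of the matching region in separate control discs, staged and imaged alike. Never rank on the anterior-to-posterior ratio. JAK/STAT restricts expression of its own ligand, Unpaired (Upd), so depleted cells make extra ligand that drives their posterior neighbours above normal. The ratio exaggerates the knockdown and can promote a candidate that merely rose posteriorly.

2. Confirm the shortlist with anterior dominant-negative Dome. This receptor lacks its intracellular domain and traps Upd, giving local inhibition without a comparable effect next door, although the block may be milder. Switching to stat92E RNAi will not help, because it also lets ligand escape.

3. Follow upd by in situ hybridization from early to late third instar. Broad distal expression normally resolves into five hinge spots, so stronger, unresolved anterior staining identifies the source. Check independently whether stat92E mutant clones retain upd in the pouch.

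4. Score the posterior for reduced mirror and ectopic Nubbin. The extra signalling can turn notum towards wing, and a candidate may simply be following that change in fate.

5. Coexpress the trap with a dome hairpin directed against the deleted intracellular region, so that the trap is spared. Ectopic wings should disappear if escaping ligand causes them. Image the reporter too, since the evidence for this rescue rests on wing fate.

6. Do not validate the ranking by moving the inhibitor to the posterior. Those cells need JAK/STAT to offset Engrailed's effects on survival and cycling, so expect the compartment to lose well over half its relative size.

No fixed correction can replace the control discs, because the size and range of the posterior increase are unknown. Nor should upd be listed as a direct target on this basis, as direct repression by Stat92E has not been shown.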